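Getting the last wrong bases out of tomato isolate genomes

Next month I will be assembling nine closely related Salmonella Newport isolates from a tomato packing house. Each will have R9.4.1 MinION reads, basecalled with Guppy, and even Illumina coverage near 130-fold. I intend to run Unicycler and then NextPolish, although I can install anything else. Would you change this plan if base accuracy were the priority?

Best answer: Insert one round of medaka between Unicycler and NextPolish. Medaka is a polisher, meaning that it edits an assembly using reads, in this case your nanopore reads. In related Newport genomes with your kind of data, NextPolish alone leaves a few dozen errors, whereas medaka followed by NextPolish leaves a handful. Those figures omit regions, mainly repeats, that cannot be scored reliably.

1. Assemble both read sets with Unicycler.
2. Run medaka once, selecting the model that matches your Guppy basecalling. Expect errors to jump from tens to a couple of thousand. Do not revert, because the next step undoes the damage.
3. Run four NextPolish rounds with the Illumina reads. One is often enough, and four rounds of POLCA are about equally good.
4. Stop there. Adding Polypolish afterwards gains nothing and can introduce errors.

Leave out the long-read polisher Racon, which changes little before medaka and adds errors after it.

Drop medaka if no short-read polishing will follow, or if you are obliged to finish with Pilon or ntEdit. It costs you tens of extra errors with Pilon and thousands with ntEdit. It is also unnecessary for gene order or plasmid content, since its edits are small.

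Comment: How much can I trust this on later projects, and what if it stops helping?

Reply: Use it as written for these nine. The gain has not been established for other strains, species, hybrid assemblers or software versions, for R10 reads, or for Illumina coverage that is patchy or well under 80-fold. For those, finish one or two isolates with and without medaka and align the results with MUMmer. Score the differences against a PacBio HiFi reference from the same isolate, ignoring poorly supported regions. Failing that, try examining both read sets, preferring uniquely aligned Illumina reads in single-base runs. If most sites cannot be judged, exclude them from comparisons between isolates. Otherwise, go by total errors: drop medaka after a tie or a loss, and keep it if it wins at most sites.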